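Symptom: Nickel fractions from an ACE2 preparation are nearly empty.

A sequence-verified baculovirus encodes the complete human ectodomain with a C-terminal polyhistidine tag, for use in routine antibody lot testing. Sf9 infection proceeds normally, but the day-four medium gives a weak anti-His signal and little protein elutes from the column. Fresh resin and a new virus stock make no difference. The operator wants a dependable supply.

**Likely cause:** The product is removing its own tag. ACE2 is a zinc-dependent carboxypeptidase that remains active in the medium. Anti-His detection and nickel capture both rely on the tag, so together they can make normal secretion look like failure.

**Test:** Run an anti-ACE2 blot alongside the anti-His blot. If only the ACE2 signal is strong, apply a remedy below. If neither is, troubleshoot expression.

**Preferred remedy:** For antibody testing and other uses that need no activity, switch to T371W and culture without EDTA. This substitution blocks the substrate pocket and allows recovery on the order of 10 mg/L. Verify that your antibodies bind it as well as they bind wild type.

**If activity is required:** Supplement wild-type cultures with 1 mM EDTA when infecting, use chelator-resistant resin and accept up to 1 mg/L. Dilute away the EDTA and supply 10 µM zinc chloride in assays. Inhibitors added at harvest cannot restore lost residues.

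**Caution:** Tag loss is not well characterized across hosts, linkers or harvest times. Repeat both blots whenever these change.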